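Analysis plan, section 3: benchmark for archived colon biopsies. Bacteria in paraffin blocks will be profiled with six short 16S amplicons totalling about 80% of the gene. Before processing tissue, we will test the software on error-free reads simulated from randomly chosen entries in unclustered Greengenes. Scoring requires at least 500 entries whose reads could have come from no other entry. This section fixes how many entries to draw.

The natural first estimate is that most entries will qualify, so 750 draws should suffice. That would deliver only around 300. A single relative differing solely at unread positions disqualifies an entry, and such relatives abound. Panels like ours leave roughly 40% unique, about double the share for V4.

Because that figure rests on one panel and database, we will calculate our own:

1. Expand entries with up to three ambiguous bases, discard those with more, and merge duplicates.
2. Simulate PCR on the entire database, allowing two mismatches per primer, and retain the sequenced bases without primers.
3. Group entries agreeing in all six regions, with failed amplification as its own state.
4. Define p as the fraction that amplify and stand alone.

The draw will be the smallest N with Np − 2.33√(Np(1−p)) ≥ 500, giving 99% assurance. Provisionally, we budget about 1,550, using a cautious p of 0.35. Each drawn entry will be checked against the complete database, and the yield compared with Np. Remaining entries will be scored as groups.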